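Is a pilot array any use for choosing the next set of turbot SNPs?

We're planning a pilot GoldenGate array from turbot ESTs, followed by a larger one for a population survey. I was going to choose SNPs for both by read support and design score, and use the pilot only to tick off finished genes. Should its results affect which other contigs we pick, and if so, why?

Yes, separate the failed assays from the monomorphic results. In cod, trying another SNP after a failure produces a marker in about half of cases, matching untried contigs. After a monomorphic result it is about a third. That is established for only one cod array, so treat it as something to check in turbot.

The cause is unsettled. One untested idea is that failure is local to the oligo site, while the same erroneous reads or rare haplotype underlie several predictions along a contig. Alternatively, monomorphic contigs may just be shallow, with weak support throughout. Neither explanation changes the average ranking.

To check, compare markers per assay across the three histories, using around 150 assays each. If yields are alike, ignore history. If monomorphic contigs trail, compare again after matching depth, minor-allele read count and design score. A remaining gap shows that history adds information, without showing why. If it vanishes, rank by those measures.

Choose the pilot as planned, then fill the larger array from untried and failed contigs first.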